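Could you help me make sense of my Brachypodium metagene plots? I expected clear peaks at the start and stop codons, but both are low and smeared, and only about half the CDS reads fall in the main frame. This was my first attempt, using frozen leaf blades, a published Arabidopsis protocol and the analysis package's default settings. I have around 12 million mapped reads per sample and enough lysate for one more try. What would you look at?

I'd suspect the P-site offsets first, because a default offset applied across mixed read lengths blurs both peaks and frame. Save the lysate until you've plotted read 5′ ends around start codons separately for each length, for which 12 million reads is plenty.

- If individual lengths look sharp but are shifted against each other, assign each its own offset, usually about 12 nt for 28-mers, and keep those with clear phasing. riboWaltz can estimate these.
- If every length is blurred, check that UMIs and added bases were trimmed, then use one well-supported transcript per expressed gene. Good phasing with weak end peaks suggests annotation problems.
- If reads are mostly 31 nt or longer and poorly phased at every length, underdigestion is likely, since Arabidopsis conditions may not transfer. Check the buffer too, as high salt and magnesium can hinder trimming.

If it is digestion, test small aliquots at one, two and four times your RNase I dose per microgram of RNA, holding time and temperature constant. Choose the dose that collapses polysomes while preserving the 80S peak, then cut about 20 to 38 nt. This keeps the 21 to 25 nt footprints of ribosomes with a vacant A-site, which can add to start and possibly stop peaks. Their share varies between labs and is often small, so check their phasing and peaks separately. Thaw the lysate only once, on ice, and sequence shallowly first.

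Should phasing stay modest, the libraries can still support gene-level translation analysis, though not confident ORF discovery.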